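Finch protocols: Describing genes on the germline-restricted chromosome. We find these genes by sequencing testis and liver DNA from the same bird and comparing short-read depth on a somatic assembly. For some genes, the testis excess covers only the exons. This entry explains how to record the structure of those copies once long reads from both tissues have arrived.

1. Look for introns in genomically aligned long reads before declaring retrotransposition. Short reads from diverged introns fail to map, making complete copies appear intronless. Testis excess spanning exons and variant-dense introns indicates a complete duplicate.
2. Run a separate splice-aware pass on candidates, keeping clipped and unmapped reads, because ordinary alignment can lose real retrocopies. Reads passing straight from exon to exon support one.
3. Check other birds, since the evidence for these artifacts comes from one fish group. Without structural support, record both possibilities, because depth cannot separate them.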